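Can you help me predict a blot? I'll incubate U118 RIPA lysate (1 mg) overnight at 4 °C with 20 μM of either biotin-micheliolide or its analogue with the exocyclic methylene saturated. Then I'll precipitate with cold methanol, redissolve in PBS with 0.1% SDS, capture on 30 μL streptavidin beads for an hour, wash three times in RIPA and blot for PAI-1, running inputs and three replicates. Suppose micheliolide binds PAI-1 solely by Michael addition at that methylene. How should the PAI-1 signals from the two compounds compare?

Biotin-micheliolide should give a clear PAI-1 band at roughly 45 to 50 kDa, while the saturated analogue should give little or none. The inputs should show equal PAI-1, and the difference between the pull-downs should recur across your three replicates.

The exocyclic methylene is conjugated to the lactone carbonyl, which makes it a Michael acceptor for protein nucleophiles. Addition there attaches the probe, and hence biotin, covalently to PAI-1. Saturating that bond removes the electrophile. Since you stipulate that this is the only way micheliolide binds PAI-1, the analogue has no drug-dependent means of tagging it.

Your workup preserves this distinction. Methanol precipitates and largely denatures the proteins, with covalently attached probe still in place, while most free probe is discarded in the supernatant and so does not compete for streptavidin. Streptavidin binds biotin well in 0.1% SDS, and the captured adduct will withstand the RIPA washes.

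One might wonder whether PAI-1 could come down by sticking to the biotin, linker or beads. To obscure the comparison, that sticking would have to survive precipitation, redissolution in SDS and three detergent washes, and then rival covalent capture in amount. Those conditions work strongly against it. Both samples also share the same tag, linker and beads, so any residual sticking should contribute a similar faint band to each lane. It would not create a preference for the reactive probe, and the analogue lane already measures it for you.

The exact fold difference cannot be predicted, because it depends on the fraction of PAI-1 labelled and on your blot's background, and the pull-down may contain only a small share of the input. Expect distinct enrichment with biotin-micheliolide and a blank or faint lane with the saturated compound.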